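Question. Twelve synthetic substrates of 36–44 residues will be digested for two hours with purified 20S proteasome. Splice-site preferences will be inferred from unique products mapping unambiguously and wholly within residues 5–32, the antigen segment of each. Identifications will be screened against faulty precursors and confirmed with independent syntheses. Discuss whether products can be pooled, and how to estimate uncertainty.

Model answer. Pooling material of different sizes is risky when size changes the mix of high-scoring and low-scoring items, because that mix can masquerade as a preference. In proteasome digests, products carrying an original substrate end are about half spliced, compared with roughly 13% of the remainder, probably because their fragments require fewer cuts. Short substrates therefore tend to show inflated shares, and arbitrary synthetic ends can distort apparent preferences.

For this to happen, end-bearing products must enter the analysis. Residues 5–32 include neither end of any substrate, so every product counted is internal, which is the appropriate class for inferring preferences.

The products can be pooled as they stand. Since those from one substrate are not independent, resample the twelve whole substrates with replacement, recalculate the preferences each time, and report the resulting intervals.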